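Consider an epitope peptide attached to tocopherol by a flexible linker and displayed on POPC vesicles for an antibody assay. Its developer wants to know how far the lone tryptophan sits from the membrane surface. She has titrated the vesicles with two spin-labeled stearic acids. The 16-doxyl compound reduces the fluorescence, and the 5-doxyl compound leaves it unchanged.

Quenching reports proximity, so it gives depth only if labels stay near their nominal positions. The 16-doxyl group wanders and probably reaches surface residues, while buried residues usually respond to both probes. This pattern therefore yields no depth.

Water access does distinguish the locations. Plot unquenched over quenched intensity against acrylamide concentration, with and without vesicles. Burial should sharply lower the slope and blue-shift the emission. A largely retained slope and emission near 350 nm indicate exposure. Because unbound peptide looks the same, confirm binding separately with di-8-ANEPPS. A bound peptide with exposed tryptophan places that residue at the surface.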